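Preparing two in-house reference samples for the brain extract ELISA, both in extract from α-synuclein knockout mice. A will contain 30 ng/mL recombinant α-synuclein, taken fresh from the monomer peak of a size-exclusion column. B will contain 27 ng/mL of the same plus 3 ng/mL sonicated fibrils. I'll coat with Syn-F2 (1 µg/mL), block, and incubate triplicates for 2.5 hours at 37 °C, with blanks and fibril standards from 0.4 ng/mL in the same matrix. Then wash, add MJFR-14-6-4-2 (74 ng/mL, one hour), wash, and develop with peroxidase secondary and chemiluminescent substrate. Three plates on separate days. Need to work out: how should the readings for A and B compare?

Both samples contain 30 ng/mL total α-synuclein, and the knockout extract adds none, so the comparison depends on aggregation state. Syn-F2 and MJFR-14-6-4-2 both favour aggregates, whose repeated epitopes allow an antibody to hold on with both arms and give each captured particle many sites for detection.

Could the monomer register as well? This preference is not absolute, but 30 ng/mL is only about 2 nM. A monomer would have to remain attached by a single weak interaction through the washes and also bind the detection antibody, which is present at roughly 0.5 nM. Selectivity therefore applies at both steps, and little signal should survive. Freshly isolated monomer is also very unlikely to aggregate appreciably at this concentration in 2.5 hours. In addition, the samples contain almost the same amount of monomer, so any small contribution would raise both about equally and leave the difference between them.

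The 3 ng/mL of fibrils in B is 7.5 times the lowest standard, and the standards share its matrix, so it should be readily measurable. Raw luminescence will vary between days, so each plate should be read against its own curve.

B should read clearly higher than A on all three plates. Expect B at roughly 3 ng/mL in fibril equivalents, and A at or near the blank, below the 0.4 ng/mL standard, making them suitable positive and negative references.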